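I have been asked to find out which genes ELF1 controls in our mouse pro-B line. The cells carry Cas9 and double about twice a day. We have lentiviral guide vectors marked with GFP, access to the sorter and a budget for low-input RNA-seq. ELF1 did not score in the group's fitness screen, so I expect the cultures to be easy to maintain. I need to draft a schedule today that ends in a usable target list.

The usual first attempt would be to transduce, allow ten days for editing to finish, then sort and sequence. But I could miss most of the targets that way. In a dividing pool, a large response can be present on days 3–5 and gone by about day 7, perhaps because functional cells take over or the knockouts compensate.

Would sorting protect me? GFP only tells me that a cell has the guide. The screen is no guarantee either, since it can miss growth effects. So the harvest date is my biggest decision.

1. I'll pilot days 2, 3, 4, 5 and 7, each with its own controls. Guides need about a day to be expressed, and then the old protein has to decay.
2. At every harvest I'll measure frameshifts or ELF1 protein, and divide the GFP-positive fraction by that of a parallel culture lacking Cas9.
3. I'll take the earliest day with a reproducible signature, ahead of any dropout. That also limits indirect effects, though some will remain. If I can't run the pilot, I'll book day 4. For an essential gene I would book day 2.
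4. I'll plan for small changes. With a null fraction f and an r-fold effect, the pool changes about (1 − f + fr)-fold, so a fourfold decrease at f = 0.4 reads as a 30% drop. I want three separate guides, eight replicates of a few hundred sorted cells, and both non-targeting and safe-locus cutting controls. My cutoffs will be FDR below 0.1 and absolute log2 fold change above 0.2.
5. I'll confirm that fold changes correlate between guides, between adjacent days and with a fresh experiment.

The evidence for fading is narrow and labs disagree, so my pilot has to show whether it happens here. A stable protein could push the window later. If I end up with only a quiet late sample, I'll record it as inconclusive until I have tested days 3–5.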